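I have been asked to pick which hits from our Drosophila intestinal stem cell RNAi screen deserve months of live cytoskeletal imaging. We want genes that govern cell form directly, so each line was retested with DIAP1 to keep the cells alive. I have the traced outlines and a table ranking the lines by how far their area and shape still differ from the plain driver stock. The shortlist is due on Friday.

That ranking could send us after genes that do nothing to form. DIAP1 can make these cells bigger unaided, and bigger cells have more winding outlines even in controls. Before choosing, I need age-matched guts expressing only DIAP1, even if the list is late. I will rank size hits by their excess over those guts, marking lines with no excess as unresolved. For shape, I will rank per-gut median form factor (4π × area/perimeter²) against DIAP1-only cells of similar area. Imaging time goes first to lines that still stand out.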